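Read hastily, a membrane protein's spectrum may suggest that only one cysteine holds its heme. Yet the purification detergent can remove a second contact, possibly by parting subunits. An abundant helper's effect is then mistaken for the protein's nature.

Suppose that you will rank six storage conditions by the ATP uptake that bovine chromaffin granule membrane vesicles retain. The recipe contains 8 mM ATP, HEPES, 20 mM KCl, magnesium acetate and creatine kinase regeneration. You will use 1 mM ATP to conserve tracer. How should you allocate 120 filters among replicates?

Here too, a background ingredient is inherited untested, although the mechanisms need not match.

| Part | Heme spectrum | Uptake assay |
|---|---|---|
| Helper | Detergent | Chloride |
| Underestimate | Contacts | Transport |
| Wrongly blamed | Protein | Storage |

Unlike the detergent, chloride needs adjusting rather than exchanging. Its optimum rises with ATP, though nobody knows why, so 20 mM is reasonable for the original recipe but overshoots at 1 mM ATP. Replication cannot recover that signal. Nor would a healthy membrane potential clear the recipe, since most of it persists even when chloride stops uptake.

Spend 36 filters first on 0, 2, 5, 10, 15 and 20 mM chloride, balanced with acetate, in triplicate with matched concanamycin blanks. Keep out sulfate, phosphate and phosphoenolpyruvate, which inhibit. Then give each storage condition seven assay-and-blank pairs at the peak, expected near 5 mM.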